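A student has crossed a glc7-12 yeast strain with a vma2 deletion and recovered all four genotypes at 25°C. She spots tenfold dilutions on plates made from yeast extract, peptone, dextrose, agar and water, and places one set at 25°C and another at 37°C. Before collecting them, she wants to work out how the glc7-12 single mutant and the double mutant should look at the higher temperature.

Each spot reflects a genotype's fitness on one medium at one temperature. Set wild type to 1, and call the fitness of glc7-12 g and that of vma2Δ v. If the defects act independently, each scales whatever growth the other leaves, so the double mutant's expected fitness is g × v.

The medium helps determine g. YEPD buffered to pH 5, the customary choice for vma mutants, suppresses glc7-12. There the single mutant grows at 37°C, and the severe defect appears only in the double mutant.

Her recipe contains no buffer, so the usual temperature sensitivity applies. At 37°C, g is approximately zero, and therefore so is g × v. She should expect little or no growth from either strain carrying glc7-12. She should confirm that wild type grows on that plate and that both strains grow at 25°C.

An empty double mutant row at 37°C then says nothing about an interaction, because growth cannot fall below zero. She can compare the double mutant with g × v on the 25°C plate.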